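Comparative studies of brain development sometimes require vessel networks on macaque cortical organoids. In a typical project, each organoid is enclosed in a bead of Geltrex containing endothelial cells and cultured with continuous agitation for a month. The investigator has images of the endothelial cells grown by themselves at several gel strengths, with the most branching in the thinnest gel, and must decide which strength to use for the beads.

Begin with 80% Geltrex, made from four volumes of gel and one of cell suspension. The bead is a temporary carrier. As it degrades, endothelial cells reach the expanding organoid and form networks on its surface, so poor branching in gel alone does not disqualify a concentration. Thinner beads may not survive agitation, and even 60% breaks easily. Because this guidance rests on limited human organoid work, compare neighboring strengths on shaken macaque organoids, scoring intact beads and CD31-positive networks. Dilute only if networks are inadequate and the softer beads hold together.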